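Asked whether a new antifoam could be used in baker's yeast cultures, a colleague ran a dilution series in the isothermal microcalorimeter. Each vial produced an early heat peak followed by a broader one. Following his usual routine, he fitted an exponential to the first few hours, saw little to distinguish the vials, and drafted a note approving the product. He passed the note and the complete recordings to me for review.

Approval is premature. His fit says nothing about the broader peak, and similar starting slopes can hide offsetting changes in maximal rate and nutrient affinity. He should replot heat flow P against integrated heat H, split the curves into consecutive phases, and fit each with P = r0·H·(H0 − H)/(H0 − H + Hf), where H0 is the heat at nutrient exhaustion. He should then set each phase's maximal rate r0 and half-saturation constant Hf beside those of untreated yeast. A larger Hf signals weaker apparent affinity. Claiming no effect requires both to hold steady in every phase.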